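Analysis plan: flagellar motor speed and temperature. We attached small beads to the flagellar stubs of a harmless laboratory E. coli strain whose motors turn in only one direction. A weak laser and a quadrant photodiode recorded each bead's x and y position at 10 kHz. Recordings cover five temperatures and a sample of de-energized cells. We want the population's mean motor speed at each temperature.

One-way rotation puts power on one side of the two-sided spectrum of x + iy, whereas noise fills both sides equally on average. This holds even when no ring is visible, so spectra will decide both inclusion and speed. Requiring rings could discard most working motors and favor slow ones. Counting angles on the blurrier records would lose turns whenever noise crosses the orbit's center.

We will process every single-bead record, calling forward power F and reverse power R. The score is sum(F − R)/sum(F + R), summed from 10 Hz or 5% of typical speed, whichever is lower, to 5 kHz. For motors that pause, we will use the longest stretch above one-third of top speed. The center of a Gaussian fitted to F − R gives the speed.

Acceptance initially requires scores of at least 0.15 overall and 0.2 while spinning, with the Gaussian covering at least 80% of the difference area. We will tighten these limits until almost no de-energized cells pass, then average by temperature. Because selection bias may vary between instruments, we will also compare spectral speeds of motors with and without rings.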